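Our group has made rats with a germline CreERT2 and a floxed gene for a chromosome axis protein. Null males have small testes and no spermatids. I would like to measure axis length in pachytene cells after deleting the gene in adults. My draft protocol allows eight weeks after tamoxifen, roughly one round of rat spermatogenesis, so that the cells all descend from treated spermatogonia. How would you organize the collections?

I would start collecting on the day dosing ends. Existing spermatocytes may lose the protein without dividing, and your null males suggest that deficient cells will not last. If their precursors also fail, the pachytene cells available at eight weeks will largely come from unrecombined spermatogonia.

Take pilot testes every second day through day 8, alongside tamoxifen-treated controls. In stage-matched sections, count pachytene cells per tubule and co-stain for the protein, scoring zygotene cells separately. The pachytene count multiplied by its negative fraction tells you how many informative cells each date offers.

Measure axes at the first date with a negative majority and nearly normal counts. If counts later drop while the positive share rises, escapers are probably taking over. Confirm protein loss in each rat you use.

A window of a few days has only limited support from mice, and rat prophase is longer. Axis proteins can also be stable, so keep sampling if cell numbers hold and the staining is still fading.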